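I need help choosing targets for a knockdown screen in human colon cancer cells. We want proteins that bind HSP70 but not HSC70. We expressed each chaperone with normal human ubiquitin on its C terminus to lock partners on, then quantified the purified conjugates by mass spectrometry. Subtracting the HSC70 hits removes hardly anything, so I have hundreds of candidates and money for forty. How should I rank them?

Hold the order, because your subtraction probably rests on a failed HSC70 bait. Normal ubiquitin can wipe out that chaperone's hits while leaving HSP70's intact, making shared partners look exclusive. Degradation through lysine 48 chains is the suspected cause, though it is unproven and the evidence covers one cell line.

Reclone both fusions with K48R ubiquitin. Repeat with about twelve isolations per bait and twelve matched controls lacking ubiquitin's last two glycines. Verify that HSC70 now retrieves HOP, HIP and HSP90, then choose your forty from proteins that repeatedly prefer HSP70.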